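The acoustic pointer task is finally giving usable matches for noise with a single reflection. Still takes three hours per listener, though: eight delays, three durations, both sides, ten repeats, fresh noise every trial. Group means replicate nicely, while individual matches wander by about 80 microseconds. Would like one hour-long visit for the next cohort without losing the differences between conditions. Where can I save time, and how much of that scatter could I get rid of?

I'd run five delays, three durations and both sides with four repeats. That's 120 matches, or 45 minutes at your current pace, leaving time for practice and a break. Subsample your existing data first to check that the contrasts survive.

- Keep the endpoint delays and three where the curve changes fastest.
- Mirror and pool sides if they're symmetric. If 80 microseconds is the trial-to-trial standard deviation, eight matches give a standard error near 28.
- Use the same four noise tokens across conditions, since fresh noise can itself shift the image. Vary the set between listeners.

To see how much scatter is removable, have two listeners match five tokens six times each. If tokens explain half the variance, freezing takes 80 down to about 57 microseconds.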